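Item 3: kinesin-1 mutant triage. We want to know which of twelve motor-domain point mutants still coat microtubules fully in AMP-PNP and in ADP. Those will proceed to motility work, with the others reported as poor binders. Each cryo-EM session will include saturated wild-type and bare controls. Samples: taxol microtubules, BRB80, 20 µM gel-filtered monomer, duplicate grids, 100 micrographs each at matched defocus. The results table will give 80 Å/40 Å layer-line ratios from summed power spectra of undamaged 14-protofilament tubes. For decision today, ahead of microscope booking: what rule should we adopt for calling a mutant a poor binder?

The 80 Å layer line reports motor density repeating once per tubulin dimer, so its ratio to the 40 Å line is a reasonable measure of ordered decoration. Matched defocus and selection of undamaged 14-protofilament tubes limit optical and lattice differences, gel filtration removes pre-existing aggregates, and duplicate grids expose preparation variability. More micrographs are unlikely to change the decision.

The difficulty is that bound heads do not all contribute equally. A head held rigidly adds strongly to the layer line, while one that is attached but rocking or loosely positioned adds less. A motor-domain mutation could change that order without changing occupancy, particularly in ADP, where kinesin binds weakly and can be mobile. A fully coated tube could then give the same ratio as a partly bare one. Saturated wild-type and bare controls fix the ends of the scale but cannot distinguish those cases. A high ratio is therefore good evidence of coating, whereas a low one is insufficient to report poor binding.

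The two nucleotides also need their own references. Wild type differs in both affinity and conformation between them, and 20 µM does not guarantee saturation in ADP. Judging ADP samples against an AMP-PNP control could fail a mutant that behaves normally.

Book the microscope, and pass any mutant whose bare-corrected ratios reach those of same-session, nucleotide-matched wild type, within duplicate-grid variation, in both states. For those that fall short, and only those, run co-sedimentation in the failing nucleotide at 20 µM motor in BRB80, with motor in excess over tubulin, wild type alongside and pelleting without microtubules subtracted. If bound motor per tubulin dimer matches wild type, advance the mutant to motility, noting possible disordered binding. Call it a poor binder in that nucleotide only when both the layer-line ratio and the amount bound fall below wild type by more than replicate variation.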